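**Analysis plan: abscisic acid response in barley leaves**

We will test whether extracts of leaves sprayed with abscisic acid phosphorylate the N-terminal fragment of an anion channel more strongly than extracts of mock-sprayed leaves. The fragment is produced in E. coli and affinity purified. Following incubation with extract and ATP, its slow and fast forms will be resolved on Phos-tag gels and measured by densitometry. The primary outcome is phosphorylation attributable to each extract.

The outcome will be f(end) − f(zero), where f = slow/(slow + fast) and the baseline is a complete reaction stopped immediately. Endpoints alone could overstate activity, because E. coli can phosphorylate even fragments lacking a kinase domain. As the prevalence of this is unknown, we will screen each batch for a phosphatase-sensitive slow band. Affected batches will be treated with alkaline phosphatase, unless a priming phosphate is required, and repurified so that carryover cannot oppose the leaf kinases. Only the increase above the remaining shift will be attributed to an extract.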